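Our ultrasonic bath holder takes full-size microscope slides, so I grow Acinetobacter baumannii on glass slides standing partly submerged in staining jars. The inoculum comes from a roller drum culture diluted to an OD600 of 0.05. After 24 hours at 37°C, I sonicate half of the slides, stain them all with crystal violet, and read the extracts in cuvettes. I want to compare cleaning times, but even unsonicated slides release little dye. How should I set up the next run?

Keep the jars, and move the starter from the roller drum to a stationary rack. Agitation before the assay lowers the amount of biofilm this organism later forms on glass, and bringing the inoculum to a standard density does not cancel that effect.

Put a fresh colony into low-salt LB and leave it undisturbed at 37°C for about 24 hours. Mix it at harvest, measure OD600, and dilute immediately to 0.05. For a 40 mL jar, the starter volume in milliliters is 2 divided by the measured OD, with fresh broth making up the rest. Grow and sonicate the slides as before. Dry them, stain for 20 minutes in 0.04% crystal violet, wash, extract in a fixed volume of 33% acetic acid, and read at 600 nm.

The evidence comes from coverslips and shaken starters, so confirm the gain in your jars. Compare three independent standing starters with three rolled ones of the same age, using blank-corrected readings from unsonicated slides. Then use a single starter condition for every cleaning time.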